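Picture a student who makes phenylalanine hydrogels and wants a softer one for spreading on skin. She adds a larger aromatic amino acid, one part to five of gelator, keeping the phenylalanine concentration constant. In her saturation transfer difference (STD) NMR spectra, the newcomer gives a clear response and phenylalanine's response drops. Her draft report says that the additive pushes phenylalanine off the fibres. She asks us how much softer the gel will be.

Her receptor is built from the ligand itself. Unlike a protein, a fibre has no fixed number of sites, so even a bulky, exchanging additive can join it and stiffen it. Gelator STD can fall because release slows or because the dissolved pool grows. That drop fits a stiffer, unchanged or softer gel.

So have her locate both compounds, with and without additive. Once intensities plateau, she should integrate fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so the solid fraction is one minus visible over total concentration. Next, she needs carbon-13 cross-polarisation magic angle spinning spectra, which reveal rigid material. Keep the gels wet, because drying precipitates solutes.

Broad additive peaks, together with its STD, support incorporation. If more phenylalanine is also solid, her gel may well be stiffer. Sharp peaks matching pure additive, with extra diffraction reflections, mean separate crystals. No peaks and weak STD suggest surface contact. A rise in dissolved phenylalanine would give her grounds to expect softening. These rules rest on narrow evidence, so let the rheometer answer "how much".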